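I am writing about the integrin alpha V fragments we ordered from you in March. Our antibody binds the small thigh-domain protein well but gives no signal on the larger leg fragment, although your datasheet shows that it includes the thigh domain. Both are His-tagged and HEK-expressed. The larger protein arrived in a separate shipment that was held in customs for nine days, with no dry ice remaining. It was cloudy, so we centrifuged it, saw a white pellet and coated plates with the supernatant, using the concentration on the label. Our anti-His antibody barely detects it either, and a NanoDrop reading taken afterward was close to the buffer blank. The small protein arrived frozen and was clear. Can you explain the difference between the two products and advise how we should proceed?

The larger fragment almost certainly precipitated after thawing during the customs delay, leaving very little protein in the supernatant you used for coating. The cloudiness, white pellet, near-blank NanoDrop reading and weak anti-His signal all agree. The label concentration would no longer apply, whereas the small protein stayed frozen and soluble. This result therefore tells you nothing yet about whether your antibody binds the leg fragment.

I'm sorry it reached you in that condition. The right next step is a replacement vial, so please send us the order and lot numbers, the tracking record and any photographs so that we can take that forward. Include your customs broker's details, as preparing the import paperwork in advance and using a courier that replenishes dry ice will reduce the risk of a repeat.

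Please don't try to rescue the pellet for binding work, because resolubilized protein may not fold correctly. If you still have it and want confirmation, run the pellet and supernatant on SDS-PAGE, where you should find most of the protein in the pellet. There is no need to delay the replacement for this.

When you have fresh material, check that it arrived frozen, thaw it on ice, confirm that it is clear and measure A280 against its storage buffer. Store single-use aliquots at -80 °C. Coat both fragments overnight at 4 °C at equal molar concentrations, starting with about 2 µg/mL of the larger one, and titrate your antibody with parallel anti-His and uncoated control wells.

I would expect both fragments to bind. If the fresh leg fragment gives a good anti-His signal but still none with your antibody, try capturing it through its His tag, or using it in solution to compete with the coated thigh domain. Only if those also fail would I suspect that neighboring domains cover the epitope. In the meantime, you can continue using the thigh-domain protein.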